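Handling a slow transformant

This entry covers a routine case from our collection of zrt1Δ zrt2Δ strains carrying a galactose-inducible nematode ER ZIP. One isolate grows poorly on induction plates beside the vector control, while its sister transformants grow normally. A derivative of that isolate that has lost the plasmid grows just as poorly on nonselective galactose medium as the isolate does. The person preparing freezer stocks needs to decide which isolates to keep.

Slow growth caused by an ER or Golgi ZIP can reflect excess cytosolic zinc, even in a host with poor zinc uptake. A defect that depends on expressing the ZIP therefore calls for a rescue test with cell-permeable TPEN. Here the defect persists without the plasmid, so it belongs to the host, and routine clone replacement is appropriate.

1. Set the slow isolate aside. Transformation can yield cells with unrelated mutations or respiratory defects, and either would confound later assays.
2. Streak it on glycerol beside the parent if you want a quick diagnosis. Failure to grow suggests a respiratory defect, which often impairs growth on galactose too.
3. Restreak at least three sister transformants on selective glucose medium and verify their inserts. Independent isolates keep one clone's quirks from being mistaken for a phenotype.
4. Confirm expression after induction, because normal growth does not show that the protein is being made.
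5. Freeze the verified isolates and log the rejected one as a host defect, so that nobody later cites it as evidence of transport.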